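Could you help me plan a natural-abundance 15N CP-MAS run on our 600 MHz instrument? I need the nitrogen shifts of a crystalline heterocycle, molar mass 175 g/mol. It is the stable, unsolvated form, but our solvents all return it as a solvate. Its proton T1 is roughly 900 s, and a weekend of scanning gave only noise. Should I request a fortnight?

Try shortening the proton T1 first, since it sets your scan rate. Ball-mill 200 mg dry with 2.5 mg of anhydrous CuCl2 (1.6 mol%) for 30 minutes at 30 Hz. Paramagnetic copper can bring T1 down to seconds or so without being crystallized in, whereas a fortnight would not even triple your weekend's signal-to-noise.

The recipe is not widely tested, so compare powder diffraction before and after, and treat fresh material more gently if the form changes. Then remeasure T1 and wait 1.3 times that value between scans.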